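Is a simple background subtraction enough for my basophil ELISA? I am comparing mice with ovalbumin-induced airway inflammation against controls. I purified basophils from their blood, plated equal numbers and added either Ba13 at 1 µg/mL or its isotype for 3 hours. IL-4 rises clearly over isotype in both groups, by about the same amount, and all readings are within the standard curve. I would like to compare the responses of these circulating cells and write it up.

Readings like yours arise when an antibody engages an activating receptor and secreted IL-4 accumulates in the medium. With unsorted lung digests, Ba13 may fail to trigger release, and you would use 1 µg/mL MAR-1 against FcεRIα for 3 hours. Labs differ on this, so anyone using digests should test both.

Your basophils came from blood and plainly respond to Ba13, so go ahead. Subtract the matched isotype reading from each independent preparation, then report the difference between groups with its confidence interval.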